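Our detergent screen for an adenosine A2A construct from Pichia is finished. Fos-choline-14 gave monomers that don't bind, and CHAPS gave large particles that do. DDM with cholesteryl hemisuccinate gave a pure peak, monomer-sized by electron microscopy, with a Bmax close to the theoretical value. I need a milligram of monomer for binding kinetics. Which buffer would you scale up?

Scale up in DDM with cholesteryl hemisuccinate. Blending detergents is for receptors that no single detergent leaves both monomeric and active. In that situation you would try 0.1% CHAPS with at least as much Fos-choline-14, since CHAPS-heavy blends bring back oligomers. Your DDM sample already has the right size and nearly full binding, so a blend has nothing to fix. Extract as you did in the screen, keep DDM above its critical micelle concentration through affinity and size exclusion, and recheck binding on the pooled monomers.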